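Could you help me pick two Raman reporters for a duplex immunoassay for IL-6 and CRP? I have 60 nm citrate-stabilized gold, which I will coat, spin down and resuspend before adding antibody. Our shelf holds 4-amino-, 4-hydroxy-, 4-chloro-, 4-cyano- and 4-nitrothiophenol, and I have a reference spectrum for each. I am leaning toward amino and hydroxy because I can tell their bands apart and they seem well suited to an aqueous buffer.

Use nitro and cyano. Your gold stays dispersed through negative surface charge, which thiols weaken as they displace citrate. Electron-withdrawing substituents limit that loss. Amino and hydroxy are electron donors and, despite their polarity, are likely to precipitate the batch.

Rank your shelf by the Hammett constant σp: nitro is 0.78, cyano 0.66, chloro 0.23, hydroxy −0.37 and amino −0.66. Only then compare spectra, starting from the top. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ separate easily.

For each fresh tag, buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. Add 2 µL of 2 mM reporter in acetonitrile, including dithiobis(succinimidyl propionate) if you want covalent antibody attachment. Vortex, rotate for five minutes, and spin for ten minutes at about 5,500 rpm, depending on your rotor. Resuspend in 1 mL of 2 mM borate.

Judge stability at this point, since marginal coatings may fail only during spinning. Proceed if the colloid is red and its absorbance near 539 nm matches identically handled uncoated gold.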